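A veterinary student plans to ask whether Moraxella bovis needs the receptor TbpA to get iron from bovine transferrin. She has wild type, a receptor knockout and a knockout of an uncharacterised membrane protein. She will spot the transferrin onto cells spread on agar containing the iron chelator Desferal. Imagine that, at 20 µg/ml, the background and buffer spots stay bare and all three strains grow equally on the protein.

1. What would a quick verdict of "neither gene is needed" get wrong?

It would treat a bare background as proof that other routes to the spot's iron are closed. In Moraxella catarrhalis O35E on brain heart infusion agar, 20 µg/ml Desferal prevents a lawn, yet TbpA-deficient cells grow like wild type on human transferrin. They fail at 30–50, where wild type thrives. Should M. bovis act likewise, she would overlook a real receptor requirement.

2. How should she choose her concentration?

The O35E numbers need not transfer, so she should plate wild type and the receptor knockout separately at 10, 20, 30, 40 and 50 µg/ml, with protein and buffer spots. Mutant or background growth calls for more chelator, and wild-type failure calls for less. She should accept the range where wild type alone grows, solely on protein.

3. Where should she test the other knockout?

High chelator levels can overstate a defect. O35E without the iron transporter CopB grows weakly on transferrin at 30 µg/ml and fails at 40–50. She should use both ends of her accepted range, reading weak growth at the lower end as suggesting an accessory role.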